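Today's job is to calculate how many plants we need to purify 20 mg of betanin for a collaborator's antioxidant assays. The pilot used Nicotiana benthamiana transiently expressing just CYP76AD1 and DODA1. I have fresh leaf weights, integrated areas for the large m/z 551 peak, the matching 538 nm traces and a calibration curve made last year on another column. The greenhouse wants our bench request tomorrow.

Before multiplying anything, I must establish whether that peak is betanin. With no glucosyltransferase supplied, I expect mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6 instead of 5. Both give m/z 551 and absorb near 538 nm, so scaling up could deliver the wrong compound. Support for this expectation is limited, so I will resolve both standards on our current column, compare retention times and spike each separately. If gomphrenin I matches, I will add a 5-O-glucosyltransferase and calculate plant numbers from a new pilot.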